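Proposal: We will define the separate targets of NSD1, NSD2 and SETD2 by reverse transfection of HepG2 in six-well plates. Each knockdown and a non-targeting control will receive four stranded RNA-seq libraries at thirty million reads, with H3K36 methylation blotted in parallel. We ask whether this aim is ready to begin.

Review: The design treats a familiar stock as normal for every function under study. Such stocks carry unadvertised defects that distort comparisons, much as an inbred fly strain's own poor hatching can conceal a mutation's effect on embryos.

The defect here is known. HepG2 has NSD1 mRNA at about 1% of TBP or less. A quarter of your libraries would probably record off-target effects and noise, and unchanged methylation would be misread as redundancy.

Before starting, please confirm all three targets in your own cells by RT-qPCR and western blot, with an expressing line for comparison. Published NSD1 phenotypes in HepG2 are no substitute. Keep that arm if a correctly sized band disappears on knockdown. If NSD1 is undetectable, give its four libraries to an NSD2 and SETD2 double knockdown, provided both pass.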